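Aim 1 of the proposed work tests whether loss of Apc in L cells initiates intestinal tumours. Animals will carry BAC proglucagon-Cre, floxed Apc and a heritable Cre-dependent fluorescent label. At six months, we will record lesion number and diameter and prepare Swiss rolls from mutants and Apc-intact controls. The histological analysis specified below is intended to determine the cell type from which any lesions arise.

Treat the lamina propria as a primary scoring compartment, and stain every roll for GLP-1, vimentin and α-smooth muscle actin. Hormone-negative villus mesenchyme becomes labelled postnatally with this driver, so epithelial scoring alone could assign tumours to the wrong lineage.

In lesions and normal mucosa, count labelled epithelial and stromal cells separately, then report labelled GLP-1 cells as a fraction of their sum. Labelled stroma beneath mostly unlabelled epithelium will suggest a mesenchymal cause. Because that is unestablished for this cross, check Apc recombination in separated fractions and require confirmation with an epithelium-restricted driver before claiming L-cell origin.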